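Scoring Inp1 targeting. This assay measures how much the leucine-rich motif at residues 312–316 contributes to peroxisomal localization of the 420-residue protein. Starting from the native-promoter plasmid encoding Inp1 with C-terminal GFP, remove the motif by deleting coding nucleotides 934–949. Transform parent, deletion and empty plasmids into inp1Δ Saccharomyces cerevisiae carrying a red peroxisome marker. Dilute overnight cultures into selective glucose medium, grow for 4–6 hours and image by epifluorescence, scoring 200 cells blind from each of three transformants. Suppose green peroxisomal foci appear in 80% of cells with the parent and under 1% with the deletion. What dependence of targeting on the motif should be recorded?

A C-terminal GFP reports location only if translation reaches it in the correct reading frame. Residues 312–316 are encoded by nucleotides 934–948, a stretch of 15 bases. Deleting 934–949 removes 16, taking the first base of codon 317 as well and shifting the frame. The product will contain the first 311 residues of Inp1, followed by whatever the new frame encodes before a stop codon. It will lack both the normal C terminus and GFP.

No dependence on the motif can therefore be recorded. The fall from 80% to under 1% is expected whether or not the motif contributes to targeting, because even a correctly localized truncated protein would be invisible. Loss of foci in a mutant always raises the question of whether the fusion is poorly expressed or unstable, and here it is not made at all. The deletion cells should resemble the empty-plasmid control, without the cytosolic green signal of a mislocalized fusion. Blind scoring of three transformants will simply reproduce the construct error.

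Rebuild the plasmid by deleting exactly 934–948, and sequence across the deletion and the GFP junction. Confirm by anti-GFP immunoblot that a nearly full-length fusion accumulates at about the parental level, then repeat the scoring against the red marker. Loss of peroxisomal foci under those conditions would support a requirement for the motif.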